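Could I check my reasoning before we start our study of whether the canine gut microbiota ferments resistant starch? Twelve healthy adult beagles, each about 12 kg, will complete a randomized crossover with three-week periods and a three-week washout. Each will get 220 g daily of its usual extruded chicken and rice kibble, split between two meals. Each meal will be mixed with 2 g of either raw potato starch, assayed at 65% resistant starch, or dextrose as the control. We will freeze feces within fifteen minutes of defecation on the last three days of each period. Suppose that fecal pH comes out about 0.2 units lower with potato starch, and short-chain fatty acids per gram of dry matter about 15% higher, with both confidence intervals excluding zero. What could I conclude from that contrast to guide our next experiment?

The natural reading is that the starch reached the colon and was fermented, but a difference can come from either arm, so consider the dextrose first.

Could it have raised pH or suppressed fermentation? Each meal supplies 2 g to a 12 kg dog, and 2 divided by 12 is about 0.17 g/kg. A healthy small intestine readily absorbs that much glucose with food, so a colonic or osmotic effect is implausible. The digestible part of the potato starch is likewise absorbed as glucose.

Is the starch dose too small to be responsible? It provides 2 meals × 2 g × 0.65 = 2.6 g of resistant starch daily, which fits a modest shift. Mixing it into finished kibble leaves the granules uncooked and resistant. The kibble contributes fermentable material too, but the ration is identical in both periods.

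Could sampling produce the contrast? Prompt freezing limits fermentation after defecation, and expressing acids per gram of dry matter removes simple dilution by water. Unfermented starch would add dry matter, tending to lower that figure. Randomized order guards against time trends, and any carryover surviving the washout would more likely shrink the difference.

You could therefore conclude that this dose of raw potato starch modestly increases fecal indicators of fermentation in these beagles on this diet, most plausibly because their microbiota ferments it. I would be confident in the treatment effect and fairly confident in that explanation. Because the colon absorbs most short-chain fatty acids, the 15% describes fecal concentration and does not tell you total production or the fraction of starch fermented.

Your next experiment can reasonably be a dose-response crossover with the same control, in which I would expect lower pH and more short-chain fatty acids as the starch increases.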